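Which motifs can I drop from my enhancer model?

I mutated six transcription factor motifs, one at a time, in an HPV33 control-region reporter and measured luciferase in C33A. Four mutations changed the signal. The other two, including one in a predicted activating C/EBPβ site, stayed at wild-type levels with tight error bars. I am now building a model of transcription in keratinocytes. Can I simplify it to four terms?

Best answer: Reporter readings arise from DNA working with whatever factors and coactivators the host supplies. C33A has little BRM or BRG1, which may explain why activating C/EBPβ sites look dispensable there, even when losing them costs up to fourfold elsewhere. Keep that term for now.

Retest both silent mutants against wild type in keratinocytes, with HeLa and an established activating-site mutant as controls, then fit your model to the keratinocyte ratios. Overexpressing C/EBPβ cannot settle this, because it may stimulate indirectly. Findings are sparse and inconsistent, especially for HPV33, so let your own comparison decide.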